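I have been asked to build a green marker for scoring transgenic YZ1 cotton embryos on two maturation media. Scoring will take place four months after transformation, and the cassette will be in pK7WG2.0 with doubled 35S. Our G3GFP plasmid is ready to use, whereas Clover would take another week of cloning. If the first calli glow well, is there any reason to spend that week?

There is, because I will be scoring embryos. Both proteins shine in callus, but by month four G3GFP is pale and Clover is still bright, so I could overlook real transformants with the ready-made plasmid. Clover's signal also tells me that this promoter functions in embryos. Any unfamiliar substitute would have to prove itself after differentiation across independent lines, since either the variant or line-specific silencing could be behind the fading. A week of cloning is cheaper than that. I will build Clover and put several independent lines on both media.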